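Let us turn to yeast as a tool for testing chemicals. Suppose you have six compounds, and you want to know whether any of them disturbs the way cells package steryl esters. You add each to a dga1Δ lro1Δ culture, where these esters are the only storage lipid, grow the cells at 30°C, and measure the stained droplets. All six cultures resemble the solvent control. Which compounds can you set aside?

Most people would drop all six, yet this experiment had little chance of catching an active one. At 30°C these cells store so little that removing seipin itself, a central assembly factor, hardly changes the picture.

So give them more to package. Inoculate inositol-free synthetic medium with 2% glucose at OD600 0.1, and shake at 37°C for 24 hours. Steryl esters build up, droplets multiply, and cells without seipin now display both tiny and giant ones. Run each compound in triplicate beside a solvent control and a sei1Δ derivative, and keep a matching set at 30°C. Check that the cultures reach stationary phase alive. Then stain with BODIPY and compare entire diameter distributions, because the two extremes can cancel in an average.

You may set a compound aside only if warming added droplets to the solvent control and sei1Δ is unmistakable. Remember, too, that heat alters membrane lipids, and that the benefit is established for seipin complex mutants. Whether it extends to your chemicals is something your two temperatures will help you judge.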